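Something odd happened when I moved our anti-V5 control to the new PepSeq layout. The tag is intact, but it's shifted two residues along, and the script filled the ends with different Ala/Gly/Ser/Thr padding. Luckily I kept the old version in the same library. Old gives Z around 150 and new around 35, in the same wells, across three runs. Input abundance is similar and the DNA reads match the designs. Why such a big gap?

Most likely the antibody really prefers the old context, since an intact epitope can bind quite differently with new neighbours. In order, I'd consider:

1. The padding changed contacts or conformation beside the tag. Restoring the old adjacent residues should fix that.
2. The shift changed accessibility, especially if the tag is near a terminus or the DNA attachment. Restore the old position.
3. Scoring exaggerated the gap, because peptides in different abundance bins can have different background spreads.

Check scoring today by comparing input-normalised counts. If those are similar, the gap is mostly statistical. Otherwise, order both paddings at both positions, with three encodings each, to separate padding, position and encoding effects.

Meanwhile, keep the old version as your benchmark, though Z of 35 is still a clear positive.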